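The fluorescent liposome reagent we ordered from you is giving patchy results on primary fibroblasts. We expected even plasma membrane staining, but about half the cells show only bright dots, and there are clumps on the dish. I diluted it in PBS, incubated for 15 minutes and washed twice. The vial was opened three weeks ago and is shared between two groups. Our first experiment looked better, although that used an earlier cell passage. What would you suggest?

My best bet is that the liposomes have aggregated, since clumps settle on the dish and are taken up as bright dots instead of fusing with the membrane. PBS can promote this with cationic liposomes, and three weeks of shared use may have contributed.

Mix the stock thoroughly and, if the product instructions allow, bath sonicate an aliquot for 5 to 10 minutes, keeping it cool. Dilute just before use in the recommended buffer, rinse away all serum, and incubate for 5 to 10 minutes at 37 °C. Image promptly, because even good membrane staining moves into endosomes with time.

To find the cause, first examine the diluted reagent in a dish without cells. Clumps only in PBS implicate the dilution, so try 20 mM HEPES made isotonic with glucose. Clumps in both buffers point to the vial. Then stain your current cells with the old vial and an unopened one side by side. If both look clean but stain patchily, the cells are the likelier cause, as older fibroblasts can stain differently and accumulate autofluorescent granules. Check an unstained dish and try an earlier passage at about 70% confluence.

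Give each group its own aliquots, stored as the label directs. If the problem persists, send us the lot number and images so we can look into a replacement.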